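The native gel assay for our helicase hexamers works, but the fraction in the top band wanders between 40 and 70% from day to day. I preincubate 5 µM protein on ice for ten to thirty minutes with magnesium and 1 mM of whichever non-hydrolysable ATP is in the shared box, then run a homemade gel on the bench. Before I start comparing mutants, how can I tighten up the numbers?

Start by choosing one nucleotide and making your own stock, because the shared box is the likeliest culprit. AMP-PNP, AMP-PCP and ATPγS can support quite different amounts of hexamer, many helicases slowly hydrolyse ATPγS, and repeatedly thawed stocks accumulate breakdown products.

I'd tighten things in this order:

1. Compare fresh analogues side by side on wild type. Take the best, check its pH and its concentration by absorbance at 259 nm, and freeze single-use aliquots at −80 °C. Use 1 mM with a fixed magnesium concentration, say 5 mM.
2. Standardise the incubation, since assembly on ice may be unfinished at ten minutes. Try 10, 30 and 60 minutes at 25 °C, if the protein tolerates it, and choose a time comfortably on the plateau.
3. Control the gel temperature, because hexamers can dissociate as it warms. Run in the cold room with chilled buffer at about 100 V for a fixed time, loading promptly.
4. Cast gels in batches with fresh persulfate and use them at a similar age. If there is a smear below the hexamer, try magnesium and about 0.1 mM nucleotide in the gel and running buffer to limit dissociation.
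5. Keep loading, staining and background subtraction constant, and measure the top band against the whole lane in unsaturated images.

The quickest diagnostic is one gel with each tube from the box incubated for ten and thirty minutes. Differences between tubes implicate nucleotide, and differences between times implicate assembly. If all lanes agree, look at the running conditions and the protein's freeze-thaw history.

Then run wild type on three separate days, aiming for agreement within about five percentage points. Include it on every mutant gel, and compare at several concentrations, perhaps 1, 2.5, 5 and 10 µM, since a single concentration can hide a modest defect. If the numbers still wander, use SEC-MALS or sedimentation velocity for the key comparisons.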